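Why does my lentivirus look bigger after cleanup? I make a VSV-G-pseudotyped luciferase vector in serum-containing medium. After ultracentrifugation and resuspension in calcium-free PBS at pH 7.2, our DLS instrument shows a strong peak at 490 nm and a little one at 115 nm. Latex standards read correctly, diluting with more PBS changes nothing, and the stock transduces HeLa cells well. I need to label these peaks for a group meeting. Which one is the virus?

Probably both are. The small peak fits single virions, and the large one fits virions stuck together. VSV-G vector can do this in plain neutral buffer when it has too little serum protein around it, and your cleanup removed most of that protein. The clusters withstand dilution and can remain active. They also occur in unpelleted harvests, so gentler spinning may not help.

You can check this as follows.

1. Lock the attenuator and measurement position, then run your stock, its diluent and a mock harvest taken through the same cleanup. Look at the correlation curves too. Filter the buffer, but leave the stock unfiltered.
2. Work out R = intensity at 490 nm divided by intensity in the free-virus peak. Big objects are disproportionately bright, so this is not a ratio of numbers.
3. Most importantly, add back serum in steps up to 10%, at several vector dilutions. Include leftover serum in your totals and hold the pH under 7.4. With enough serum per virion, expect R to drop from well above one to below one. Dispersed vector appears around 60-100 nm, overlapping serum particles, and free protein appears around 10 nm.
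4. Rule out simple masking by serum. Push test aliquots through a 0.2 µm filter. Truly dispersed vector keeps its signal, while clustered vector loses the big peak and can leave roughly half its p24 behind.
5. Try anti-VSV-G antibody with magnetic beads. Depletion of the big peak argues against unrelated debris.
6. If you get a lone 200 nm peak instead, check for calcium and alkaline drift. See whether EDTA prevents it, and run virus-free medium, which can aggregate too.

Keep serum, pH, calcium and standing time constant between batches. These approximate sizes rest on one laboratory's work, and stabilized formulations or high-mannose envelopes may respond differently.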